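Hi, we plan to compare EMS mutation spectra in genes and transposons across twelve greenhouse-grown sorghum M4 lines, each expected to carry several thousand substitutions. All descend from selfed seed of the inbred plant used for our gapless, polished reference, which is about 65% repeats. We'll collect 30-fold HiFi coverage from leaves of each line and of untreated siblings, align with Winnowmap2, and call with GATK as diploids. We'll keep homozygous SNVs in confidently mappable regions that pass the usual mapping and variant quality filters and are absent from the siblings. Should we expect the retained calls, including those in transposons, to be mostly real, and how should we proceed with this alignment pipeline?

The main way your comparison could mislead you is if transposons attracted more false calls than genes, through reads landing on the wrong repeat copy. That is a serious problem with short reads or a diverged reference. Your HiFi reads, however, will span most individual elements or carry enough distinguishing sites to place them, and Winnowmap2 is designed for repetitive sequence. Long, nearly identical arrays will remain ambiguous, but your mappability filter excludes them.

Repeat copies missing from the reference could also produce convincing false SNVs. Here the assembly is gapless and comes from the lines' own inbred progenitor, so there should be very few. Remaining consensus errors will appear in the untreated siblings and be removed, as will much of any residual parental variation. Nor should EMS itself make the treated lines harder to align. Several thousand substitutions in roughly 700 Mb amount to about one per hundred kilobases or more, so most reads will carry none.

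Sequencing error is similarly limited. HiFi errors are mostly small indels in homopolymers, and at 30-fold coverage a false homozygous substitution requires nearly every read to agree on the same wrong base. GATK's short-read origins matter little for such clear genotypes, and diploid calling suits sorghum. By M4 under selfing, most surviving mutations will be homozygous, while a few generations of spontaneous mutation add little against thousands of induced changes.

Genes and transposons will still differ in base composition and in how much sequence survives filtering. That affects your denominators without making the calls false, so express the spectra per callable base of the relevant sequence context in each class.

You should expect the retained calls to be overwhelmingly real, including those in mappable transposons, and the risk of alignment artifacts driving the comparison is small. Go ahead with the pipeline as planned.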